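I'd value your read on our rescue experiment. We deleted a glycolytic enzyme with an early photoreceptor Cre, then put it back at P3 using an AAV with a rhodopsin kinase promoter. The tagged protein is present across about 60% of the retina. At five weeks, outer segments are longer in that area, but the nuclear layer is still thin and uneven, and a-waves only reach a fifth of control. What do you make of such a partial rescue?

My best bet is that the rescue works but arrives too late. An early Cre can delete before birth, while AAV needs a week or two to express well, so you help the survivors without replacing lost cells. The ERG fits: 60% coverage with, say, half the cells predicts only about 30% of control if untreated retina contributes little.

Compare nuclear rows, lamination and TUNEL at P3, P7 and P14. If damage precedes expression, try P0 injection, or use a later Cre such as iCre75 to test maintenance alone.

Check your driver too. The 12-kb Crx-Cre also deletes in the RPE, which your vector won't rescue, and that might contribute to the uneven layer. Look for early whorls, poor growth and RPE labeling with a Cre reporter. If the RPE recombines, repeat with the 219-kb BAC-Crx-Cre, which spares it.

If thinning continues once the vector is expressed, also suspect patchy or weak expression, count tagged cells and adjust the dose. Include vector-injected control littermates, since detachment or vector toxicity can also thin the layer and reduce a-waves.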